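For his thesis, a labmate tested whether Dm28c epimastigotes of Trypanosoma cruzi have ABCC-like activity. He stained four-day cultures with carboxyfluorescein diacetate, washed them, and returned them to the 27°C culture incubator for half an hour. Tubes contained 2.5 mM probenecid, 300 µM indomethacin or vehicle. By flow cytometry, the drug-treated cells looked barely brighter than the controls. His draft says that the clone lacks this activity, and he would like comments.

Reporting an absence here could mistake an insensitive assay for a missing pump. The chief problem is temperature. Epimastigotes grow well at 27°C, but controls probably export too slowly there to separate clearly from inhibited cells. Even adequate doses of these drugs may shift only a small minority at 27°C, whereas roughly half can shift at 37°C. His doses are also too low.

He should repeat the work as follows.

1. Split the culture between 37°C for detection and 27°C for describing transport at the vector's temperature.
2. In RPMI, prepare vehicle controls and titrations around 7.5 mM probenecid and 600 µM indomethacin. Include 200 µM MK-571, the strongest and most ABCC-selective option. Escalate cautiously, because 900 µM indomethacin and 300 µM MK-571 are toxic over 24 hours.
3. Pretreat separate cells for an hour with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS, keeping them and their controls in PBS thereafter. Add a comparison with and without glucose.
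4. Give one million cells 5 µM carboxyfluorescein diacetate plus inhibitor or vehicle for 30 minutes at their assay temperature. Save a portion on ice to check loading.
5. Pellet at 1,000 × g for 10 minutes. Add prewarmed, dye-free medium containing the same transport inhibitor, and incubate for another 30 minutes at that temperature.
6. Pellet again, resuspend in cold PBS, and keep on ice until reading. Confirm viability for every 37°C treatment.
7. Count the percentage above each matched control's 95th percentile and subtract that control's percentage. From medians, calculate treated over control for the inhibition index, and loaded over post-efflux for the efflux index.

These expectations come from a single strain, so he must see how Dm28c behaves in both arms. A positive result would justify "ABCC-like" without naming a particular protein.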